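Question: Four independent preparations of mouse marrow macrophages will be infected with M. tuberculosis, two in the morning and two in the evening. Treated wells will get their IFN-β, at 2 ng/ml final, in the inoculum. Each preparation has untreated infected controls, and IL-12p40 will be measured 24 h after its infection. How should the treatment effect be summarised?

Model answer: Differing timetables invite a check on the spacing between treatment and stimulus, since advance exposure can invert a signal's effect, perhaps by priming. IFN-β given 8–12 h before this infection raises IL-12p40 and TNF-α despite higher IL-10, whereas at infection it lowers them. Pooling those schedules would mislead.

That reversal requires a head start, however, and cytokine carried in the inoculum has none at any time of day. All four preparations therefore replicate simultaneous addition. Calculate one treated-to-control ratio per preparation and report their geometric mean with a confidence interval, expecting IFN-β at infection to reduce IL-12p40 by around 70%.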